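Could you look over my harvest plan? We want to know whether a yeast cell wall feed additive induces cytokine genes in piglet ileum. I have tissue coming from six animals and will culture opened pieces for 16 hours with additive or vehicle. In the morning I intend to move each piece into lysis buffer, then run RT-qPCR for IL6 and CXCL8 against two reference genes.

Keep the medium too. Ileal explants can shed villi overnight, and those villi may hold the whole detectable response. The remaining wall would still give plenty of RNA and normal reference values, so you could wrongly dismiss the additive.

1. Pair additive and vehicle pieces within each piglet, matching for Peyer's patch tissue, because villi from patch-bearing pieces can respond more strongly.
2. Chill the plate, lift out each piece, and rinse it gently in cold PBS.
3. Collect the medium with a wide-bore tip, adding the tissue rinse and a well rinse.
4. Spin, starting at about 500 × g for five minutes at 4 °C. Lyse the pellet immediately.
5. Extract the tissue separately, since its RNA could dilute the response.

For each fraction and patch category, subtract the mean reference Cq from the target Cq to get ΔCq. Fold change is 2^−(additive ΔCq − vehicle ΔCq), with piglets as replicates.

The evidence is limited and comes from mice, so check a pilot pellet for villi by microscopy, and compare pellet RNA yield and integrity between groups.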